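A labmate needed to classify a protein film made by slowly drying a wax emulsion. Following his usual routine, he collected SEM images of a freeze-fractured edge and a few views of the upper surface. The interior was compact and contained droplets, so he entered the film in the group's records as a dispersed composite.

That classification is premature. Wax can remain partly inside while also accumulating at the top and bottom, and a fracture image, being mostly topography, may show no dividing line. He should dye the lipid with Sudan III before emulsifying, repeat the casting, and compare sections with lipid-free film by differential interference contrast microscopy near 200×. His surface imaging must also cover the neglected underside. Stained bands would change the entry to "partly stratified", whereas dye throughout and consistent surfaces would confirm it. Evidence for hidden layers is limited, so he should look before deciding.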